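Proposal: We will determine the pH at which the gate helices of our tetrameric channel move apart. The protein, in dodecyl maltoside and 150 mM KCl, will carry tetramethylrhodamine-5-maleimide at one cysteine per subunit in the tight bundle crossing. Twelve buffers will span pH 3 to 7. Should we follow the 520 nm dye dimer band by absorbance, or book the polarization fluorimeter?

Review: The absorbance option uses contact between probes to report distance, at a site where their mobility also changes. Probes that must align can be clamped too tightly to pair, and may pair better once released, even if their anchors separate.

This dye has almost no linker, which is probably why its dimer band can grow as a rigid gate opens. The evidence comes from one site, but you would risk reading separation as approach, and the band's midpoint need not match gating.

Book the fluorimeter. Energy transfer between identical dyes lowers anisotropy, so separation raises it. Titrate protein carrying 0.5 dye per subunit beside a 0.05 control, which should stay flat. Confirm that mean lifetimes are constant, since quenching also raises anisotropy. Take your pKa from the anisotropy, compare it with functional data, and keep A520/A554 only as an empirical state marker.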